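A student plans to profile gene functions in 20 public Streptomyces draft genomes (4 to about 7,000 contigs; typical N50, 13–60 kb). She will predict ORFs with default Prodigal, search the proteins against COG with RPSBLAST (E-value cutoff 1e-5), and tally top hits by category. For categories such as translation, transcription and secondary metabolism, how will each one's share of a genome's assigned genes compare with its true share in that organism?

The tally counts predicted ORFs, whereas the true share counts intact genes. Dividing by total assigned genes cancels the effect of fragmentation only if every category gains or loses entries in the same proportion.

That is unlikely in Streptomyces. A typical gene is about 1 kb long and usually survives intact at an N50 of 13–60 kb. Modular polyketide synthase and nonribosomal peptide synthetase genes often span 5–30 kb, and their repeated, GC-rich modules themselves cause assembly breaks. Default Prodigal calls partial genes at contig edges, and a fragment carrying a ketosynthase or adenylation domain easily passes 1e-5. Keeping only the top hit counts an intact multidomain gene once, but counts the same gene in five pieces up to five times.

The opposing risk is that repeats collapse and short fragments go unassigned. To cancel the inflation, these losses would have to leave only about one recognisable piece per gene, which is unlikely for such long, domain-rich proteins. Losses matter more for small genes.

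As a rough illustration, a genome with 250 secondary metabolism genes among 5,000 assigned has a true share of 5%. If 25 large genes each yield four recognised pieces, that becomes 325 of 5,075, or 6.4%. Splitting elsewhere offsets some of this rise, but translation and transcription genes are mostly short and gain proportionally few entries.

Secondary metabolism will therefore most likely be overrepresented, particularly in heavily fragmented drafts rich in modular enzymes. Translation and transcription should be close to their true shares or slightly below them, and the nearly complete genomes should show little distortion. Before interpreting differences biologically, the student should plot each share against the fraction of ORFs flagged as partial and estimate the bias by reassembling simulated reads from finished genomes. Simply discarding partial ORFs would reverse the bias by selectively removing the large biosynthetic genes.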